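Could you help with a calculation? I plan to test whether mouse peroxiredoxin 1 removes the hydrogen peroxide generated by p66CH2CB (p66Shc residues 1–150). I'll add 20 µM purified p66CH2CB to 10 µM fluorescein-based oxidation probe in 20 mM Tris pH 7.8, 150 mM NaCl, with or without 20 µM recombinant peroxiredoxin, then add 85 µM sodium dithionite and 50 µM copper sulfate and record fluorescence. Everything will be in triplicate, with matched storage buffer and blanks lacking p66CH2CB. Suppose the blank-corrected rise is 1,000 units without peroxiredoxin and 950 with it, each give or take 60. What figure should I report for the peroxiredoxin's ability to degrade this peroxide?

Let's start with the arithmetic. We have a drop of 50 units, and combining the two independent uncertainties gives about 85, so the signal falls by 5 ± 8.5%. To turn that into peroxide removal, we need an enzyme that can work in this mixture.

So let's follow one peroxiredoxin subunit. Its cysteine reduces one peroxide, forms a disulfide and waits for thioredoxin to reset it. We have no thioredoxin, reductase or NADPH, and dithionite is no dependable substitute, since dissolved oxygen consumes it quickly. Even fully reduced enzyme would therefore remove only about 20 µM peroxide. Dithionite reacting with oxygen could itself make roughly tens of micromolar. Subtracting the blank removes that background fluorescence, but it cannot give back the enzyme capacity spent on it.

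Could copper disable the enzyme first? We have 50 µM copper against 20 µM catalytic cysteine, and copper both binds thiols and catalyses their oxidation. Tris and p66CH2CB will hold some, but there is plausibly enough to inactivate much of the enzyme. Without recycling, that oxidation is not reversed.

We also can't assume the probe responds equally in both tubes. These probes generally report metal- or radical-driven oxidation rather than peroxide directly. Adding a copper-binding protein could easily shift that by 5%, and matched storage buffer won't cancel it.

We should therefore report no figure for degrading ability, only "no detectable change in probe oxidation (5 ± 8.5% decrease) without a recycling system." A perfectly good peroxiredoxin could give this result. To measure its ability, we would generate the peroxide first, let the dithionite decay, chelate the copper with DTPA, and add pre-reduced enzyme with thioredoxin, thioredoxin reductase and NADPH. We would then follow NADPH at 340 nm against a no-peroxiredoxin control, using a known peroxide spike to confirm activity and catalase pretreatment to confirm the substrate.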